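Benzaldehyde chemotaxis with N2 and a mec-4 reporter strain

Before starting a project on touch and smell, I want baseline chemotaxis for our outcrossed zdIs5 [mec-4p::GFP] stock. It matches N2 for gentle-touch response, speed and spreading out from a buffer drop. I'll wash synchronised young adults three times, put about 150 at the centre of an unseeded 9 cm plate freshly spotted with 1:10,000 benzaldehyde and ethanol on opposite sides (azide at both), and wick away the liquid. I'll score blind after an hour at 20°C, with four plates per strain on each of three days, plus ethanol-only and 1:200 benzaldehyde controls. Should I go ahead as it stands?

With benzaldehyde, the first thing I'd ask is whether the worms will still like it by the time you count them. Prolonged exposure without food weakens AWC-mediated attraction, and animals that reach a strong source can later move away. But you're using a small spot at 1:10,000, and the azide immobilises them when they arrive. Your count therefore mostly records their first choice. The same trapping protects the 1:200 control, where a change of heart would be more likely.

The odour itself also evaporates and spreads, so a dilute spot won't maintain an identical gradient for an hour. That would matter if plates sat around after spotting, or if one strain set off late and met a flatter gradient. Yours are freshly spotted, you wick away the drop, and the strains match for speed and dispersal. They should sample much the same gradient. If the dilute response is modest, the 1:200 plates will distinguish a weak stimulus from worms that cannot chemotax, while ethanol alone will reveal any directional bias.

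Then there's the transgene. An integrated array can carry linked mutations or affect the neurons expressing it, but zdIs5 labels touch receptor neurons rather than AWC, and your stock is outcrossed with normal touch responses. It is a promoter reporter, so there's no reason to expect the lethargy of a mec-4 mutant. An unexpected olfactory effect of the insertion is exactly what this baseline would help you detect.

As for numbers, about 150 washed adults on a 9 cm plate is a normal load, and three washes should remove enough bacteria to prevent lingering at the origin. Four plates per strain on three days, scored blind, won't prove perfect equivalence, but should expose a difference large enough to undermine your project.

So yes, go ahead as written. I'm quite confident this will give you a usable baseline, and I wouldn't add anything.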